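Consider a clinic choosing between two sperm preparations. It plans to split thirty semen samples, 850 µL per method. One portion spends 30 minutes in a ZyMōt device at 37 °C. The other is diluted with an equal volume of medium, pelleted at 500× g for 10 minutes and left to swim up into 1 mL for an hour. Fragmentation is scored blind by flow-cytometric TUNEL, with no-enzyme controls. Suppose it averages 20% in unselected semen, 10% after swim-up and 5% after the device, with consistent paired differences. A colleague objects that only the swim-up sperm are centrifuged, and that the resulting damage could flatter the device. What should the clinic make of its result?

Let's draw the two routes side by side. Each starts with the same volume of the same ejaculate and ends with sperm we could use for treatment. One goes from 20% fragmentation to 10%, and the other from 20% to 5%. The spin sits inside the swim-up route.

Could it do harm? Pelleting whole semen packs good sperm against leukocytes and immature cells that release reactive oxygen species, while removing protective seminal plasma. So our colleague has a real mechanism. To explain the whole gap, it would have to make about one in twenty of the recovered sperm newly TUNEL-positive. We have one modest spin, after which motile cells swim away from the pellet, so I would expect a smaller contribution in most samples, though it could be greater in those rich in leukocytes.

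Now suppose we are wrong about that, and the spin causes all five points. Would we choose differently? We would not, because sperm prepared for patients by this swim-up would undergo the same spin and carry the same damage. Avoiding centrifugation is one of the things the device offers. The objection would matter if we claimed that its membrane is intrinsically better at selecting sperm, and for that we would add a direct swim-up from unspun semen. Any spins during TUNEL staining apply to both fractions, so they give us no obvious reason to expect a bias.

The clinic should therefore accept the result: the device yields sperm with about half the TUNEL-detectable fragmentation of this swim-up protocol, an advantage of five percentage points. We can favour it on that measure, provided it recovers enough motile sperm for the intended procedure at an acceptable cost. We have not shown how the benefit divides between better selection and gentler handling, or whether it improves live birth rates.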